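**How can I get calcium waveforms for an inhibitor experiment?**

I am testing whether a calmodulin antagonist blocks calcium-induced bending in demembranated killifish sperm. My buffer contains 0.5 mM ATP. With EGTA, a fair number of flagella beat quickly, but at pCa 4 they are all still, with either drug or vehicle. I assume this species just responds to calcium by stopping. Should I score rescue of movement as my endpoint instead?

**Best answer**

Lower the ATP before changing your endpoint. ATP and calcium can interact, so moving EGTA controls do not clear your buffer. Zebrafish sperm beat faster as ATP rises, yet fewer start, and at pCa 4 they can fail entirely at 150–200 µM. You are well above that. The mechanism is unknown and the evidence is limited, and plenty of species do fine at millimolar levels, so killifish need their own test.

Leave out the drug and set up 50, 100, 150 and 200 µM ATP beside your present mix, each in EGTA and at pCa 4. Put 50 µM ADP in all of them, which helps even out beat frequency. Count what fraction beats, and adopt the concentration with the most steady movers in calcium for every drug and vehicle tube. Sluggish beating is acceptable.

If movement returns, your original endpoint is usable. Take at least five traces across one cycle, fit a line to the pooled tangent angles versus arc length, and use the absolute slope as asymmetry. Report the active fraction too.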